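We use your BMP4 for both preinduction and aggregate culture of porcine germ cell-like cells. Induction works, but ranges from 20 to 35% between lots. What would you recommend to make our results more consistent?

I'd recommend reserving one large lot and matching each new lot to it by activity in your own cells, since equal masses of BMP4 can differ in potency.

1. Confirm that the lot is responsible. Run two lots side by side on the same cells, in triplicate, ideally on three occasions. Culture variation alone can produce a 20 to 35% spread.
2. Titrate new lots at 0.5, 1 and 2 times your usual dose. Test the two stages separately, because excess BMP4 during preinduction can divert cells to other fates. For aggregates, also test zero and choose the lowest dose that gives your best yield. After preinduction with BMP4 and a WNT agonist, further BMP4 can suppress induction in some lines, though this may not hold in pig.
3. Standardise handling. Reconstitute as the datasheet specifies, typically in 4 mM HCl with 0.1% BSA. Store single-use aliquots in low-binding tubes at -80°C and add them to medium on the day.
4. Keep the cells consistent. Fix the passage range, starting density, cells per aggregate and preinduction time to the hour, and hold your serum replacement or B27 lot constant.
5. Include the reference lot in every comparison, scoring on the same day with the same gates. Set these on undifferentiated cells, since BMP4-free aggregates may contain germ cell-like cells.

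If the gap persists, send us the lot numbers and your side-by-side results so we can compare them with the release data. If the lots perform alike, look first at starting cell quality and preinduction timing.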